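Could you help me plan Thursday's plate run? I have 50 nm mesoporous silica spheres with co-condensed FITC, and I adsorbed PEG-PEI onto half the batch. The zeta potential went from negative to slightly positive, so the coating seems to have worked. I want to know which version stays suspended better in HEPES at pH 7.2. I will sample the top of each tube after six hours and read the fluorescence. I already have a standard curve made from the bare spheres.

That curve would make the coated spheres seem to have settled even if none had. Although a positive surface suggests higher local pH and brighter fluorescein, PEG-PEI can dim these particles roughly 5- to 20-fold. For your spheres, plan on 20-fold. The range rests on little evidence, so measure your own value.

On Wednesday, read both versions at equal silica concentration and one gain, using bare spheres given the same incubation and washes. Calculate R = (coated − blank)/(bare − blank), and check any saved washes for dye.

Run the settling test that day too, because the samples need a night in alkali. Make a separate dilution series from each well-mixed starting suspension in your HEPES. Bring samples, standards and blanks to 1 M NaOH and rock overnight. This dissolves the silica and puts all the dye in the same environment.

On Thursday, read at 490 nm excitation and 520 nm emission. Calculate concentration as (signal − blank)/slope, using each version's own slope. Also recheck R in the digested standards. Recovery towards 1 implicates the dye's surroundings, while a remaining gap suggests dye loss.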